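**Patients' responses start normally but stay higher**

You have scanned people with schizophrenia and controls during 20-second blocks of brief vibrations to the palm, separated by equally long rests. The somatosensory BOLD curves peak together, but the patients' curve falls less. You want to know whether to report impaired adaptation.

**Possible cause:** Each pulse's undershoot carries into later responses. Weaker undershoots build up less, leaving a higher plateau with adaptation unchanged. Normalizing to the peak cannot remove this.

**Check:** Compare the groups 26–30 s after block onset. A shallower dip in patients makes this cause plausible.

**Remedy:** Match participants on that dip, verify comparable peaks at 4–6 s using confidence intervals, and reassess the plateau at 12–20 s. A surviving difference strengthens the adaptation reading. Otherwise, leave the question open. Support for this mechanism is still slim, so let your own curves guide you.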